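Can replicates agree and still be wrong? When retinas are dissected for mounting, part of the sparsely populated edge is cut away. Every mount may be counted perfectly, yet densities read high and totals low, because the remaining tissue overrepresents the crowded centre.

Soil minerals separated in a dense salt solution are often washed afterwards. Organic carbon leaves with the salt, probably as particles disperse and organic matter dissolves. Every washed replicate then understates the carbon that those minerals held.

Both preparations lose material selectively, and averaging cannot restore it.

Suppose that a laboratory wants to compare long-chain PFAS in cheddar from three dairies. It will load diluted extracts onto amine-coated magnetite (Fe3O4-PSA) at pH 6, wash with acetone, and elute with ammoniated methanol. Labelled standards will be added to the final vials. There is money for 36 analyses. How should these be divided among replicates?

Each replicate would pass through the same purification, so any target removed there would be missing from them all. The acetone stands where the dissecting scissors and soil washings stood, and the basic eluate is the surviving specimen. The laboratory could obtain twelve concordant nondetects per dairy and miss a real difference.

The grounds for suspicion are specific. In milk analysis, Fe3O4-PSA gives up long-chain PFAS to plain acetone within 30 seconds, whereas a weak anion-exchange cartridge retains them through an organic wash. Ammoniated methanol used afterwards probably collects only the remainder. Cheese needs its own check.

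Spend nine analyses on the loading liquid, acetone and basic eluate from a spiked cheese, an unspiked cheese and a blank, adding labelled standards after elution. If the spike appears in acetone, remove fat before loading by freezing and filtering, and elute with 2 mL of acetone. Allow seven cheeses per dairy and six controls, and submit their acetone eluates in fluoropolymer-free vials.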